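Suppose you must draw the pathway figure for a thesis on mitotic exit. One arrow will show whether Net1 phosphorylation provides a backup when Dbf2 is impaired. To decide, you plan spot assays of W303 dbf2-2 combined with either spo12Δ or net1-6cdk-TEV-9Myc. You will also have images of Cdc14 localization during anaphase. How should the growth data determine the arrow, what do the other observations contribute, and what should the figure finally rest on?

**How should growth determine the arrow?** The usual approach reads a sicker double mutant as evidence that the phosphosites provide a backup, but this credits the substitutions with everything in the strain. The tagged allele does worsen dbf2-2, according to a brief report, yet untagged net1-6cdk suppresses it in W303. The tag, alone or with the substitutions, is one possible cause. An unrecognized strain difference is another.

**What do the other observations contribute?** Neither validates the tagged strain. Both versions block early Cdc14 release, so the images cannot show that the tag is harmless in crosses. The spo12Δ mutation worsens dbf2-2 and is a useful enhancement control, but cannot stand in for the phosphosite allele.

**What should the figure rest on?** Make a sequence-confirmed allele containing only the substitutions in W303. Spot its double mutant alongside the tagged double and the singles, at temperatures that expose improvement as well as decline. If the versions differ, add tagged wild-type NET1 and independent isolates. Draw the interaction that the untagged allele shows, and don't infer a backup arrow from the tagged result.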